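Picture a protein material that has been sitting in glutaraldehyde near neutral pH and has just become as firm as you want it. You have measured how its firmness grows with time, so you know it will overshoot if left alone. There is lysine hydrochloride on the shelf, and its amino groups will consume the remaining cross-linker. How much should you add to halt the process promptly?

Your instinct says as much as possible, but each mole carries a mole of chloride, and salt can slow the reaction. Try 20 to 200 mM in clear solution, following color at 437 nm. Include 50 mM supplemented with 150 mM sodium chloride to see whether salt alone causes a lag. Pick whichever dose gets furthest before your deadline, since fast and slow mixtures can look identical tomorrow. Around 50 mM is a tentative starting point for 15 mM glutaraldehyde. Color is indirect evidence, so confirm with an aldehyde assay.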